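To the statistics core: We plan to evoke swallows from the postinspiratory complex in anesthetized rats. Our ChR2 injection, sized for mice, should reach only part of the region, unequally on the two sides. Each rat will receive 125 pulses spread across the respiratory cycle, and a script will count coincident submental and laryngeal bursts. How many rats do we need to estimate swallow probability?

Respiratory phase is the usual source of bias, but your pulses already sample the whole cycle. What affects our calculation is that you will stimulate only part of a network that organizes a movement. Such input may reach the muscles without launching the sequence. If your incomplete injections do this, the script will overestimate swallowing, and adding rats will only make the wrong estimate more precise.

In anesthetized mice, limited evidence indicates that sparse, uneven expression can activate both muscle groups in reverse, larynx first, with bursts confined to the pulse and growing with it. In rats this is only a suspicion, so please run a pilot.

Record water swallows to establish normal peak order, then divide your pulses into 25 at each of five durations from 40 to 200 ms. Accept as swallows the responses that keep that order, outlast short pulses and hold a steady duration. Tally reversed, pulse-tracking responses separately from swallows, mainly laryngeal activation and failures. Send us those four counts for each rat, and we will calculate the sample size from the confirmed swallows.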